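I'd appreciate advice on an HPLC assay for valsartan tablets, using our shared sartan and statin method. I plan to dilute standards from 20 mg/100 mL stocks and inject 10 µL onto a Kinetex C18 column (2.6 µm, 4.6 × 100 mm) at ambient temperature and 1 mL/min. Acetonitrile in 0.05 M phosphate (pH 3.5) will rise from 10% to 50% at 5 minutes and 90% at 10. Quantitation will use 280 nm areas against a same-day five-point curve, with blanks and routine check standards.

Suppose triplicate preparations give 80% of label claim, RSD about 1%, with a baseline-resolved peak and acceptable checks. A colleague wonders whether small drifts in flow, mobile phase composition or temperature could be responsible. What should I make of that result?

For tablets at full strength to read 80%, something must lower the sample response by a fifth relative to the standards while leaving the checks acceptable.

Instrument drift is a poor candidate. Peak area varies roughly inversely with flow, so a 1% flow change gives about a 1% error, and the observed deficit would require flow about 25% higher during sample injections alone. Small changes in composition or temperature mainly move retention time. Because 280 nm lies on the slope of valsartan's spectrum and pH 3.5 is near its carboxyl pKa, they could also alter response slightly, but probably by a few percent at most. Same-day standards share those conditions, and any large change would show in the checks and retention times.

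Working backwards, the steps those controls cannot see come before injection. Standards never pass through tablet extraction, and a consistent loss can give a 1% RSD. Valsartan is poorly soluble in acidic water, so a largely aqueous diluent could leave some behind. It dissolves readily in methanol or acetonitrile-rich mixtures, however, so a 20% loss is unlikely with ordinary sonication of finely powdered tablets in such solvents. Likewise, checks made from the calibration stock would share any error in that stock. It would have to be 25% stronger than assumed, which implies a weighing or dilution mistake. Degraded, damp or incompletely dissolved standard would bias the assay high instead.

The result should be treated as a real shortfall that small chromatographic drifts cannot explain, most likely reflecting tablets at about 80% of label claim, well below usual limits of 90 or 95%. Before the batch is formally reported as failing, the out-of-specification investigation should verify the calculations, compare an independently weighed standard and re-extract the residue with methanol. If the standards agree and the residue yields little, the result stands.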